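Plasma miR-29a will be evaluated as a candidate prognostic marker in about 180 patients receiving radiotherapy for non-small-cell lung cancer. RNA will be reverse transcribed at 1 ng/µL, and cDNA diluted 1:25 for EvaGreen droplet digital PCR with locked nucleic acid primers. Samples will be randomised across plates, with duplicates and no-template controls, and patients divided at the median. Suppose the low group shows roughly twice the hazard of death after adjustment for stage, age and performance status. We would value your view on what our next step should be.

I'll start in the blood tube, where miR-29a sits in vesicles, protein complexes and blood cells. Centrifugation leaves most cells behind, but residual platelets can add to the target, and ruptured red cells can add to the total RNA. Since input is fixed by mass, either could shift a patient's value. However, miR-29a is not a red-cell-specific microRNA, and handling would have to track survival, beyond stage, age and performance status, to create a twofold hazard. Nothing here suggests that, and haphazard variation would more likely weaken the association.

Next, some RNA is lost during extraction, the estimate of 1 ng/µL is imprecise, and only part of the target becomes cDNA. Broadly proportional losses preserve the ranking, while random ones blur it. The 1:25 dilution discards most molecules but also dilutes inhibitors, and this reasonably abundant microRNA should remain countable. In the droplets, EvaGreen reports any double-stranded product, but the no-template controls reveal primer artefacts, and locked nucleic acid primers limit amplification of related sequences.

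Would another platform rank the patients differently? I would expect different absolute values and some swaps near the median. To undermine the finding, many clearly high and clearly low patients would have to change places, which is unlikely when both methods measure the same sequence within their working ranges. Plate randomisation also guards against batch effects. Remeasuring these samples by another method would therefore tell me little about whether the survival association is real.

I would read the result as a credible prognostic association and make the next step validation in an independent cohort. Fix the plasma processing, assay, numerical cut-off and covariates beforehand, record haemolysis and platelet counts, and test whether miR-29a, also analysed continuously, improves on the clinical model. Confirming a hazard ratio of two needs roughly 65 to 90 deaths, and I would plan for more because first estimates tend to shrink.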